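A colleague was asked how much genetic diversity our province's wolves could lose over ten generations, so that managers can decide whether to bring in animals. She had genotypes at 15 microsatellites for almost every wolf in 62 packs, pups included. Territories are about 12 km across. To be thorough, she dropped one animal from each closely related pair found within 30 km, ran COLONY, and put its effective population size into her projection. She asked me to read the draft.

The projection should wait until the 30 km distance has been revisited. At constant size and without immigration, the fraction of heterozygosity retained is (1 − 1/(2Ne))^10, so an effective size (Ne) that is too low exaggerates the need for translocation.

Her choice seems safe because fewer siblings should mean a higher Ne. In a nearly complete sample, however, thinning well beyond a territory can lower the estimate by a third or more. It may discard breeders settled next door, or smaller samples may give smaller estimates when markers are few. Neither explanation is tested and the evidence is narrow, so I recommend this reanalysis.

1. Split the samples into five-year generations.
2. Simulate pairs of known kinship from the allele frequencies and choose a first-degree relatedness threshold, perhaps 0.45.
3. Remove one member of such pairs only within about 12 km. This is the correction that matters most.
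4. Run COLONY's full-likelihood method with the appropriate mating system and a sample of the same order as Ne.
5. Repeat at shorter and longer distances, listing every estimate and sample size. Random subsamples of matching size help reveal whether sample loss explains a drop. Differences between distances are not population trends.
6. Calculate Ne = (kN − 1)/(k − 1 + V/k), where N counts territorial adults and k and V are the mean and variance of lifetime offspring that gain territories, from completed lives only. Prefer the distance that tracks this across periods, using each period's final years if numbers are growing. Failing that, use the 62 packs as a rough benchmark.
7. Cross-check with linkage disequilibrium estimates from local genetic groups, each within a radius of twice the local mean dispersal distance. Sum them if FST is below about 0.2, since pooling the groups can give a severalfold underestimate.

She can then rerun the projection with the supported value.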